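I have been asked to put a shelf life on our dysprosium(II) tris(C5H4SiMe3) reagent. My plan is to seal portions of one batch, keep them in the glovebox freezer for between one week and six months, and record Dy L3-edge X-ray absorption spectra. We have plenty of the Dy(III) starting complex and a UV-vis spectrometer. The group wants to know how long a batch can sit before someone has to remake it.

The date depends on my telling good reagent from spoiled reagent, and the white line will hardly separate them. In this complex the extra electron occupies 5d, where it disturbs the 2p core so little that the peak drops by no more than 1 eV. If I demanded the 7–8 eV of a 4f reduction, I would condemn even a fresh batch.

What I need to follow is the Dy(III) shoulder 2–3 eV below the white line, which disappears on reduction. At each storage time I will measure the reagent, the starting complex and a 1:1 blend against one foil, beginning with fresh material. To avoid blaming the freezer for beam damage, I will combine an unfocused beam, vacuum and a temperature of 8–100 K.

Next I will take second derivatives, keeping the grid and smoothing identical throughout. The starting complex should show an extra minimum at the shoulder, the blend a weaker one, and good reagent none. This comparison matters most. A portion can lack the minimum and still hold some Dy(III), so I will score each age as passing or failing, without quoting percentage purity.

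Two checks follow. They work for holmium, and I will try them on fresh dysprosium material first. I will compare UV-vis spectra before and after XANES with air excluded. That tells me only approximately how much survives, given transfer losses, scattering by the diluent and insoluble products that go undetected. Then I will let air into a measured portion and rescan, looking for a small rise to the Dy(III) position. Air may produce something other than the starting complex, so the minimum can warn me of leaky storage only if this deliberate exposure brings it out.

I will label the reagent as predominantly Dy(II) up to the last age at which the minimum is absent and both checks agree.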